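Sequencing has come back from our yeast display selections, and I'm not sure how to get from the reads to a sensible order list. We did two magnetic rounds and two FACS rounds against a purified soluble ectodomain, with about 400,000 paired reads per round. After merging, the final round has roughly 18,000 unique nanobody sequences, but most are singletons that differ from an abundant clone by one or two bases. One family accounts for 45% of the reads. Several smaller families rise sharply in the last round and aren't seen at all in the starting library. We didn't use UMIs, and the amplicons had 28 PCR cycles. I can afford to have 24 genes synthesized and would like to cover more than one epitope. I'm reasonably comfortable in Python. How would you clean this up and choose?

I'd choose by family and enrichment.

1. Trim primers, discard reads with over one expected error, translate, and remove stops and frameshifts.
2. Collapse rare variants into neighbors within two bases that are tenfold more abundant. Drop remaining singletons and likely chimeras.
3. Cluster CDR3s of equal length at about 80% identity.
4. Rank by frequency change across the FACS rounds, adding a pseudocount and requiring about 20 final reads. Absence from the starting library is expected at this depth.
5. Order three from the dominant family, fourteen from different rising families and seven from other abundant ones. Pick observed sequences, avoiding unpaired cysteines and CDR glycosylation sites.

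Different CDR3s don't guarantee different epitopes, so test competition afterward, and check for binding to tags and selection reagents. If everything competes, sort again with the dominant nanobody blocking its site.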